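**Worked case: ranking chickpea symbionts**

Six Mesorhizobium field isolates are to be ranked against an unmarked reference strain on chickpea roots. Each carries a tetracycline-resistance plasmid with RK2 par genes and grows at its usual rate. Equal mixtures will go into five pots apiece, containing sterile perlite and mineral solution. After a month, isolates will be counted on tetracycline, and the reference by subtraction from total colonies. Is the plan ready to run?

Identity here rests on something that the cells can live without for the whole experiment. As a population multiplies, members that drop or evade such a load can accumulate. In T cells infected with an HIV reporter, viral copies per cell fall with time, probably because cells expressing viral genes are outgrown. A late count then misrepresents the original infection.

On these roots, any cell without the plasmid would be subtracted from its own strain and awarded to the reference. With half the cells still marked, an evenly matched isolate would seem threefold weaker.

Roughly a quarter of wild Rhizobium isolates tested readily lose a par-stabilised pJP2 derivative. For Mesorhizobium this is only a suspicion, but normal growth cannot dismiss it, so the plan needs a control. Passage each marked isolate for about 20 generations without antibiotic, and also grow it alone on chickpea for the month. Plate both nonselectively and patch at least 100 colonies onto tetracycline. Near-complete retention on roots would justify the planned counts. Otherwise, identify sensitive colonies from the mixtures by strain-specific PCR before ranking anything.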